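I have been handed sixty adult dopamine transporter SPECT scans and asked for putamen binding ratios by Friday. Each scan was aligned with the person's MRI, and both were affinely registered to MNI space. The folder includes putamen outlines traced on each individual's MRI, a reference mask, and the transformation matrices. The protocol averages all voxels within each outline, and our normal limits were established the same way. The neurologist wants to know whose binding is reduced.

Do I need to allow for the affine scaling? It leaves small heads with oversized striata, since striatal volume grows only as intracranial volume^0.4. That inflates ratios when a fixed number of hottest voxels is drawn from a loose mask, and I would then scale the count by the native-to-template determinant raised to 0.6.

Here, though, I am averaging each person's entire traced putamen. The outline stretches with the anatomy, so the sampled fraction never changes. I will calculate (putamen mean / reference mean) − 1 as usual and compare the lower side with our existing limits.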